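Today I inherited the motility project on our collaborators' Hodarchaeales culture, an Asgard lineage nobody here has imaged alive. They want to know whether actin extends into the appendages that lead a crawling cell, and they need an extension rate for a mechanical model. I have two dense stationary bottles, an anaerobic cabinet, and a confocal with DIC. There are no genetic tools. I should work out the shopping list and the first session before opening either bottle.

My instinct is to order FastAct_X, since these appendages move quickly. But its advantage belongs to eukaryotic cells. In Lokiarchaeum it is very faint, as is SiR-actin, while plain SPY650-FastAct shows the body and moving extensions. I will buy that original version. One species is a thin basis for predicting mine, so I will borrow the others to try alongside it.

I'll begin at 1:1,000 directly in culture, seal it anoxically over bare glass, and allow three hours minimum. Then I'll image every 20 seconds with minimal 640 nm power, reducing the dye in later samples as far as visibility permits. Bacteria and undyed cells should stay dark, and swinholide A at 100–250 ng/ml should weaken the signal if this lineage responds similarly.

The modellers must not get their rate from those movies, because FastAct can cut extension speed by around half. I'll record undyed cells from the same bottle by DIC, register on the body, and take length change per minute from kymographs. They get that number, with my stained-to-unstained ratio noted separately.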